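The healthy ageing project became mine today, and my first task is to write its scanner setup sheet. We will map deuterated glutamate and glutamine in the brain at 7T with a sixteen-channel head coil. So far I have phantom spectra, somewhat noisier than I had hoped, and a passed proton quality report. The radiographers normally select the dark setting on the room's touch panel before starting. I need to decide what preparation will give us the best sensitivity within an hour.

A touch panel can put the lamps out while leaving their power supplies running. I therefore cannot assume that dark means quiet near 46 MHz, and the proton report covers a different frequency. Toggling the panel would hide any noise present at both settings. My baseline has to be taken with the lighting breaker off.

I will start with a single commissioning session.

1. I get our electrician to trace and label the breaker, trying the technical room first. I check that radiographers are allowed to switch it without losing emergency lights, ventilation, oxygen monitoring or the intercom.
2. With the head phantom loaded and the RF door closed, I collect receive-only deuterium data at one gain and bandwidth.
3. I alternate between panel bright, panel dark and breaker off, revisiting each to separate real changes from drift.
4. I examine spectra and standard deviations for all sixteen channels, along with their covariance matrix.
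5. I calculate R = SD(state) / SD(breaker off). Retained SNR is 1/R, and the averaging needed scales as R². A hypothetical R of 1.4 would make our hour worth about half an hour.

Experience with this comes from just one site, and no typical benefit is known. If panel dark repeatedly matches isolation, the radiographers can keep their habit. Otherwise my sheet will give these instructions.

1. Position the participant, explain that the room will go dark, and close the RF door.
2. Cut the lighting at the labelled breaker, whatever the panel shows.
3. Make sure you can still monitor the participant.
4. Check a quick noise scan against an isolated baseline with comparable loading. If it is high, inspect other powered devices and the door seal.
5. Keep the circuit off for the whole acquisition, and restore it before moving the participant out.

I must also specify identical room conditions for noise prescans and phantom calibrations, because coil weights transfer to people only if the noise covariance is similar. Any lighting refit means testing again.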